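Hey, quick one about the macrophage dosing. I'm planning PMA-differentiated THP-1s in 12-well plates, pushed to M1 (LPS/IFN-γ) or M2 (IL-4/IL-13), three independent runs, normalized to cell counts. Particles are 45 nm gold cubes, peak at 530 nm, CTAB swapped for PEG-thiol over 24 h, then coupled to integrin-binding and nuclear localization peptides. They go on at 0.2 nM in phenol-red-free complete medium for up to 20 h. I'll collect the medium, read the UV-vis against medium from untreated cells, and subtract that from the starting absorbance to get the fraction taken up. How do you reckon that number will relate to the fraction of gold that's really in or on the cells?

Let's start with what the spectrometer sees, which is the plasmon extinction of cubes still suspended in the medium. Gold inside cells and gold stuck on them both disappear from that reading, matching what you want to count. Leaving out phenol red and blanking with conditioned medium deals with most of the background.

Now imagine the cells take up nothing. Could we still lose signal? Aggregation, settling or sticking to plastic would do it, and CTAB-coated cubes would be a worry in salty medium. But we have a long PEG-thiol exchange, with serum proteins adding stability, so substantial aggregation is unlikely even with the peptides attached. It would also tend to show as a broadened peak or red tail in the spectra we already collect. Single cubes settle by roughly a millimetre or two over 20 hours, but gentle mixing at collection recovers those. A cell-free well would put a number on any remaining loss.

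Next, is the change large enough to read? Assuming 1 mL, we have about 1.2 × 10^11 cubes. With roughly half a million cells, a 10% drop means about 24,000 cubes each, which is plausible for macrophages given targeted particles overnight. Evaporation and pipetting might shift the reading by a few percent, so they matter mainly at early times or with low uptake. The starting absorbance is probably several units per centimetre, well above medium background, so we dilute all samples equally into the linear range.

I'd expect the drop, divided by the starting absorbance, to track the fraction of gold in or on the cells reasonably well, perhaps running slightly high from losses to plastic. We can use it to compare M1 and M2 after normalizing to cell counts, calling it cell-associated gold and treating drops of only a few percent as unresolved.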